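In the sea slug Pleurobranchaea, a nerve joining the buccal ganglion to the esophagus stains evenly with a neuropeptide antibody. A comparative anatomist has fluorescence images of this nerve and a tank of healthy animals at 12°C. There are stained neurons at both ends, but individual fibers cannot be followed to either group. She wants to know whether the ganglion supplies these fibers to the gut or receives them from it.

Begin with what the antibody detects. After a nerve is tied, each segment obeys this balance:

Staining = existing store + delivery − loss.

Predicting overnight buildup from fast transport considers only delivery, which may add little to the store. On the side cut off from the cell bodies, however, supply ends and the store eventually fades, probably through degeneration. Transport speed cannot tell you when.

In the Aplysia esophageal nerve near 15°C, allow three days, because one is too early and two is unreliable. Even that timing has thin support, so another species at another temperature needs its own time course.

The balance also shows that gain on one side and loss on the other produce the same contrast across a knot. Separating them requires an untouched nerve. These steps follow:

1. Keep the anesthetized slug in cooled, aerated seawater and expose the nerve through a small incision.
2. Effectively sever it with a tight 6-0 silk tie halfway from the ganglion to the first branches, sparing its partner.
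3. Close with sutures and cyanoacrylate, and check that feeding returns.
4. Collect the first animals at 72 hours and others later, for example at five and seven days.
5. Fix both nerves, still joined to the ganglion, overnight. Start with the Aplysia recipe of 4% paraformaldehyde, 0.2% picric acid and 25% sucrose in 0.1 M phosphate buffer.
6. Immunostain and judge each whole segment against the partner nerve. Loss on the ganglion side implies mostly peripheral cell bodies, whereas loss on the esophageal side implies central ones. The connected side need not brighten.
7. Verify the source in several preparations with biocytin backfills and peptide staining, since small cells often fail to fill.

Persistent fibers may be degenerating slowly or may originate at the other end. If nothing fades, the question remains open.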